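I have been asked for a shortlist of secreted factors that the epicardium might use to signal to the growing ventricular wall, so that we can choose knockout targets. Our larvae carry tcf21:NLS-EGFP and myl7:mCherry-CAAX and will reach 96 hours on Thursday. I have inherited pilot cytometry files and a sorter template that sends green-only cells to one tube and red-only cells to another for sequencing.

My shortlist depends on capturing ventricular epicardium, and some of those cells are faintly mCherry-positive at this age. The green-only tube would lose them, probably tilting my candidates toward outflow tract genes. Before sorting, I will image intact 96-hour hearts with sensitive red detection and locate the double-positive cells in single confocal sections. If they are epicardial, I will collect all live EGFP-positive singlets, including the dim red ones, and take only EGFP-negative red cells as muscle. Removing outflow tracts before dissociation will keep the list focused on the ventricle.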